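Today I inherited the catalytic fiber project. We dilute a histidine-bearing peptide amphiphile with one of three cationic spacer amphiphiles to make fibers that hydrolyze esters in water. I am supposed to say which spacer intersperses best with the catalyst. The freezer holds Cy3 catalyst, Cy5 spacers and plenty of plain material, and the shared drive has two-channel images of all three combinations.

The natural first move is to correlate the channels and take the highest mean. But I would be assuming that the dyes disturb every combination equally. Reversing them can change the mean and the distribution, even at 5 mol% and far from the β-sheet. The evidence is narrow and our monomers may be less sensitive, so I must check.

First I need Cy5 catalyst and Cy3 spacers, bringing me to eight conjugates and six co-assemblies. I will premix in hexafluoroisopropanol, dry, redissolve in dilute acid and add base slowly until circular dichroism (CD) near 220 nm levels off. All comparisons belong there, since remaining micelles would distort CD and exchange.

Next I will compute each fiber's normalized cross-correlation at zero shift, with a separate histogram for each labeling. If reversal reshuffles the spacers, or moves a mean about as much as changing spacer does, I will use the pictures only to spot self-sorting or large blocks. Neither pooling nor tracing more fibers would make that ranking trustworthy.

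My answer will come from the plain material. Holding total concentration constant, I will vary the catalyst mole fraction x and calculate θmix − [xθcatalyst + (1 − x)θspacer] from plateau CD. Anything beyond replicate error suggests mixing. Zero suggests segregation, unless the pure signals are too alike to tell.

Then I will dilute equimolar blends and each pure polymer 100-fold into D2O, checking that fibers persist and masses are distinguishable. Mass spectra taken from minutes to days will give each monomer's fully deuterated fraction, to fit with f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction. Converging curves indicate mixing, while distinct curves indicate segregation even if both slow. If the catalyst is the fast member of several segregated pairs, stronger slowing suggests less segregation.

I will rank qualitatively where CD and exchange concur, without claiming block lengths.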